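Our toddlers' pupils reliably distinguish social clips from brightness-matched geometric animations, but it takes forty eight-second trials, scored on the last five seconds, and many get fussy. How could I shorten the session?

I'd cut the number of trials first, and use your existing data to decide how far. Rerun the analysis on each child's first 12, 16, 20 and 24 trials, keeping the conditions balanced. Use the earliest trials rather than random subsets, since that is what a shorter session would give you. Late trials from fussy children often add little, so my bet is that 20 to 24 will do for a group comparison. For individual scores, check split-half reliability too, as you may need more.

Next, plot the three seconds you currently discard. Responses to brightness-matched clips can separate within about half a second in adults, though toddlers may differ. Rescore from onset to two, four and six seconds, and compare slopes where the traces first part. If the effect holds at four, 24 trials would take viewing time from 5 minutes 20 seconds to about a minute and a half. An early difference could reflect contrast or motion, so check it against scrambled versions of the clips before calling it social. If the effect builds slowly, or you only care about sustained arousal, try six-second trials scored from three to six.

A few other changes can save time or patience:

- Start each trial as soon as the child is looking, using a small, brightness-matched attention getter and about half a second of stable baseline. Leave enough recovery time that the baseline doesn't depend on the previous condition.
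- Stop at a preset number of usable trials, perhaps eight to ten per condition, with a cap on the total.
- Use a two-point to five-point animated calibration if you only need to know that they are watching the clip.
- Run blocks of six to eight trials with both conditions in each, so an early finish still leaves balanced data.

If the reanalysis says you need nearly all forty, split them into two or three blocks with a play break in the same lighting, or across two visits. It is also worth plotting data loss against trial number. If it climbs when clips begin repeating, fresh clips may help as much as a shorter session.

Pilot the new version in a handful of children, and have everything running before they sit down, since setup uses up their patience too.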